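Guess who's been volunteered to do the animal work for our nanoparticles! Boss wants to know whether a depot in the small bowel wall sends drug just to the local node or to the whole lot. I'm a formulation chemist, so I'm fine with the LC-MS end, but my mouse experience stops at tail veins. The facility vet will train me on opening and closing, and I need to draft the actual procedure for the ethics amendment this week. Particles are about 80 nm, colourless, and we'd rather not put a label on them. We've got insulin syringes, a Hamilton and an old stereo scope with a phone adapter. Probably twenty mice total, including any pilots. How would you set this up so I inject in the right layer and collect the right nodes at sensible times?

I'd make one small subserosal injection in the distal ileum and assay each mesenteric node separately.

- Allocate four mice to terminal practice and mapping, one to blank tissue, and three to free drug at the earliest time. Use four each at 1, 6 and 24 hours for particles, extending this for slow release.
- Map with 10 µl of black Chinese calligraphy ink, such as AMI, which stays local and should mark the last small-intestinal node. Evans and Chicago blue can spread too widely, and India ink may not drain. Brands may differ, so change ink if a good blister darkens no node within a minute.
- Specify isoflurane, warming, aseptic technique, analgesia, monitoring and humane endpoints with your vet.
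- Lay the loop on moist gauze, about 2 cm from the caecum. Under the scope, slide a 33G or 34G Hamilton needle, bevel up, almost flat beneath the outer surface. Give 1 to 2 µl of formulation over 30 seconds, pause and withdraw.
- Look for a persistent blister, which is visible without dye, and film it. No blister suggests luminal delivery, while surface fluid means leakage. Make both exclusion criteria.
- Collect the nodes in order, trimmed of fat, plus the injection site, plasma, liver and an inguinal node. Clean tools between samples and take the depot last.

Keep ink and dye out of the formulation, since they could alter the particles. Early enrichment in one node suggests local drainage, while similar levels everywhere, including the inguinal node, suggest systemic distribution.

Check your quantification limit in spiked node homogenate first, as each node weighs only a few milligrams. Surplus cadavers provide both matrix and free practice.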